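Dear student,

An immunologist would naturally assume that a published recognition-blocking mutation in HLA-A2, which presents peptides to T cells, gives a blank control. Yet some T cells still fire, probably because a damaged ligand is enough for them.

A microbiologist might equally trust a gene to stay quiet without its inducer. But stationary Haloferax cells leak enough of a self-assembling fluorescent protein to form dim spots, probably because a spot takes very little. Both supposed blanks still contain something that works.

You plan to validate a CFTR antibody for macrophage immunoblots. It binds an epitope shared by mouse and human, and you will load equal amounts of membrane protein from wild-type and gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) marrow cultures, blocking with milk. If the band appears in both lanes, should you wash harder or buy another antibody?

Both options presume that your blank is empty, and if it isn't, real signal gets dismissed as background. Your knockout lane is the counterpart of the mutant ligand, and its intestinal promoter that of the uninduced gene. You could end up discarding an antibody for correctly finding CFTR.

These macrophages express the human rescue transgene, so a band doesn't demonstrate nonspecific binding, any more than a normal response demonstrates that they don't need CFTR. Repeat the blot with macrophages from null mice lacking the transgene. Verify them by RT-PCR for both the disrupted mouse region and human CFTR, including positive controls. A specific band should disappear in those cells.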